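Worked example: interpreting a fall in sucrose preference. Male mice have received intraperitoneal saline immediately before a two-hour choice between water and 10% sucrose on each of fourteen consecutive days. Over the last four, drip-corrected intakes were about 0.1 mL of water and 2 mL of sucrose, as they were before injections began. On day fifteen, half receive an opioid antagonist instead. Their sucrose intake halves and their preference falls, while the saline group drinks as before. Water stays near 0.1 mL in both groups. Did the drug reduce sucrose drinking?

Whenever dosing directly precedes a short choice test, consider whether the injection is new to the animal. An unfamiliar intraperitoneal injection, even of saline, can make a well-handled mouse drink extra water. This enlarges the denominator of preference, 100 × sucrose / (sucrose + water), and lowers the score with no loss of sucrose drinking.

These mice, however, have had two weeks of daily injections, and their water intake on injected days matches its original level. The concurrent saline group also remains steady. There is no injection response to remove, and the ordinary analysis applies.

Average each mouse's final saline sessions to obtain its baseline. Calculate the change on day fifteen in sucrose intake, water intake and preference, then compare those changes between groups, with the mouse as the experimental unit. Report each difference with a confidence interval.

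If the comparison supports the apparent decline, conclude that the antagonist reduced sucrose drinking. As with any drug, attributing that decline specifically to reward also requires considering sedation, malaise and appetite.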